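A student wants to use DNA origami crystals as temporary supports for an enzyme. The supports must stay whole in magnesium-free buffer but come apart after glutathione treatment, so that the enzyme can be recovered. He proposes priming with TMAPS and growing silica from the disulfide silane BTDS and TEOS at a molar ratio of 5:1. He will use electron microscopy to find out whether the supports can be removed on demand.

**1. How does a micrograph come to show an intact or a collapsed support?**

Bare origami crystals depend on magnesium to hold together, whereas a sound silica coating preserves them when magnesium is withdrawn. If glutathione disrupts the coating, withdrawal makes them collapse. Plenty of silica can remain after reduction, so an image taken before magnesium removal can make a successful treatment look like a failure.

**2. Is the proposed recipe the best place to start?**

No. Although roughly nine-tenths of its silicon comes from BTDS, this blend coats origami crystals with silica that does not dissolve in glutathione. The most important change is to omit TEOS completely while retaining the primer.

He should combine 40 µL of crystals, at 30 nM in monomers, with 0.75 µL of TMAPS diluted 1:9 in methanol, and shake for 30 minutes at 4°C. He then adds 1.86 µL of undiluted BTDS, raises the temperature in steps to 21°C and shakes overnight, for a total of 24 hours. This schedule is specific to crystals. For individual origami, a workable one is four days with a 125-fold excess of BTDS over nucleobases.

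**3. How should he decide which coating to use?**

Not every laboratory gets the same result from a blend, so he should test his own supports. He coats one batch with the mixture and another with BTDS alone, using equal doses and times. Half of each batch spends three hours in fresh 10 mM glutathione, and the other half spends that time in buffer without it. He washes all four samples, leaves them for three hours in magnesium-free Tris-acetate-EDTA, and images them beside bare crystals.

Collapse without glutathione means poor protection, while survival after glutathione means failure to open. He should build the supports with BTDS alone, adopting the mixture only if its untreated half survives and its treated half collapses.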